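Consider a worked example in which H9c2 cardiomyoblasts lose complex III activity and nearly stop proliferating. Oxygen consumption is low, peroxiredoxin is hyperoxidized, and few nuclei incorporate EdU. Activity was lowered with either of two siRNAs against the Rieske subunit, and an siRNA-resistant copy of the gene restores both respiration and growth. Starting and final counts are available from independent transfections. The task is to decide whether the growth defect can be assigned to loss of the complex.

When such arrest is produced with micromolar antimycin A, it requires confirmation across lots, because one preparation of that fermentation mixture can stop growth while others give similar oxidation and spare division. Here the complex was depleted genetically, so there is no inhibitor lot to question. The standard analysis applies. Calculate log2(final count/initial count) for each transfection, and compare knockdown with the nontargeting and rescued controls. Agreement between the siRNAs, together with rescue, supports assigning the defect to loss of functional complex III under these culture conditions.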